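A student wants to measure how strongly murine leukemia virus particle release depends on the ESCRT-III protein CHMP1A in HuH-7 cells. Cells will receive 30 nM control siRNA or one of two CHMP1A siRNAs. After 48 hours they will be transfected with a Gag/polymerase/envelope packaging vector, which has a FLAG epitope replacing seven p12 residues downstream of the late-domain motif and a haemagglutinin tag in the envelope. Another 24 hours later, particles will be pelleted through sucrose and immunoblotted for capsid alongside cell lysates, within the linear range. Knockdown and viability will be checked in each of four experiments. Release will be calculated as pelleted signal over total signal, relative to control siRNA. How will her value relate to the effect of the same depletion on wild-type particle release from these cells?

We need to know whether anything added to this system changes how a bud recruits ESCRT proteins. The closest suspect is the FLAG epitope, because it is acidic and sits in p12, which carries the main late domain. If it weakened that domain, the particles might rely on a different route and acquire a CHMP1A dependence that wild type lacks.

For that to happen, the tag would have to interfere substantially with ligase recruitment. But the PPPY motif is retained, as are the auxiliary motifs upstream, and these work as short, largely self-contained sequences in flexible regions of Gag. Changes further along p12 can affect early infection, which we aren't measuring. CHMP1A also acts well downstream of Gag's adaptor contacts, so a selective change in its requirement is unlikely.

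Next we have the envelope tag and the use of a packaging vector. Gag drives budding without needing envelope or a viral genome, and here we retain the protease and envelope as well. We detect capsid, so accessibility of either tag is irrelevant. Neither feature gives us a good reason to expect different scission machinery.

Finally, could the handling distort the ratio? Sequential transfections might lower expression or release debris, but the control cells receive the same treatment, viability is checked, and the sucrose cushion removes soluble capsid. Dividing by total signal largely corrects for expression, provided we count Gag precursor along with processed capsid. The two siRNAs guard against off-target effects.

Her value should therefore approximate the effect of the same depletion on wild-type particle release from HuH-7 cells, with no expected systematic exaggeration from the tags. It describes physical particle release at the degree of knockdown she achieves.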